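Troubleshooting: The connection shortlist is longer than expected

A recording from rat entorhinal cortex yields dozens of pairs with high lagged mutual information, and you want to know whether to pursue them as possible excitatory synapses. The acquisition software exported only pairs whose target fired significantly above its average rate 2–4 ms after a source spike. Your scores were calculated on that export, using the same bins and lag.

Go ahead and rank the pairs by their existing scores. High mutual information misleads when it comes from spikes predicting silence, which lets anticorrelated, mostly unconnected pairs into a shortlist. Your export already required increased firing at the very lag you scored, so every pair is positively correlated and a sign filter would change nothing. Choose the cutoff as you normally would, using comparable simulations passed through the same export rule. Follow up the pairs above it as possible synapses, bearing in mind that common input can also make cells fire in succession.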